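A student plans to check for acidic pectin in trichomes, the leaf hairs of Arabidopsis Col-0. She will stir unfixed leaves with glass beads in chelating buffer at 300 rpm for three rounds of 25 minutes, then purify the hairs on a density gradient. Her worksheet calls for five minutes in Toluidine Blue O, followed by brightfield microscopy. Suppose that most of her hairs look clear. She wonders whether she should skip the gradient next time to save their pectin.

**1. Would clear hairs show that the gradient had removed their pectin?**

No. Most Col-0 trichomes released by this much gentle stirring remain clear or faint after five minutes, with or without a gradient. They do contain acidic pectin, and turn pink-purple after an hour. The worksheet's timing suits vortexed Col-0 trichomes, most of which colour within five minutes.

**2. Why do stirred hairs lag behind?**

The explanation has not been pinned down. Vortexing might injure cells and admit dye faster, or the long exposure to chelator during stirring might remove or alter some pectin. Eventual staining shows that pectin is there, but does not prove that all of it survived.

**3. What should she change?**

She should lengthen the stain to at least an hour. She can start with the usual 0.02% (w/v) aqueous dye at room temperature, adding 20 µL to 20 µL of suspension and incubating in the dark. Any samples that she compares need the same release and the same stain. She should keep the gradient and read the colour after the hour.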